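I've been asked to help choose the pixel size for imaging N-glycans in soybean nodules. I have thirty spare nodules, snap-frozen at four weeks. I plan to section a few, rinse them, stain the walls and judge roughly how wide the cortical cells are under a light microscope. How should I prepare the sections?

Using up precious material is no concern, since these are spares. But I will be rinsing tissue, and molecules that aren't anchored can leave in a rinse. That, or poor enzyme access, is probably why frozen nodule sections can yield no N-glycans. It matters only if those molecules are the readout, though. I'm measuring wall outlines, which stay put even if every soluble glycoprotein goes. Ordinary cryosections will do.

The later glycan imaging is a separate job. There the default is formalin fixation and paraffin embedding, with slides dried straight from acidic retrieval so that PNGase H+ has its low pH. Labs differ on frozen tissue, so that job needs a pilot. For mine, I'll cut frozen, stain and measure.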